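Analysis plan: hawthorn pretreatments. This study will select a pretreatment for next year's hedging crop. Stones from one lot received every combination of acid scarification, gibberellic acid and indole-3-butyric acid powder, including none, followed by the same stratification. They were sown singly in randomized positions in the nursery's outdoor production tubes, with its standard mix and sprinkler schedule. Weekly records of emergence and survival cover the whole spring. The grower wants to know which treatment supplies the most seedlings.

A screening winner can disappoint when it is chosen in closed dishes and then used in watered, draining soil. Hormone alone may fail there while a poorly ranked combination succeeds, possibly because dishes retain chemicals that irrigation removes. These stones, however, were screened in the production tubes, mix and watering regime. The ranking already describes the conditions of use, so we will select directly from it.

1. We will define success as a live seedling at the final count, with all stones sown as the denominator. Seedlings that emerged and died will count as failures, because they supply no stock.
2. We will plot cumulative emergence for each treatment and confirm that it has leveled off, so that a slow treatment is not mistaken for a poor one.
3. We will calculate each treatment's yield as tubes with a live seedling divided by tubes sown, with a 95% binomial confidence interval.
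4. We will fit a binomial model with a logit link, using the three treatment factors and all their interactions. If a group has no seedlings, we will use a penalized fit. There is only one setting, so no treatment-by-setting term is needed.
5. We will compare individual combinations with untreated seed and with one another, adjusting for multiple comparisons. We will not judge a component by its average effect alone, since it can help in one combination and harm in another.
6. We will recommend the treatment with the highest yield. Where the leaders cannot be distinguished, we will report that uncertainty and favor the cheaper, safer option.

If gibberellic acid alone clearly wins, the nursery can adopt it and omit the acid and powder. No further container trial is required to carry that choice into production.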